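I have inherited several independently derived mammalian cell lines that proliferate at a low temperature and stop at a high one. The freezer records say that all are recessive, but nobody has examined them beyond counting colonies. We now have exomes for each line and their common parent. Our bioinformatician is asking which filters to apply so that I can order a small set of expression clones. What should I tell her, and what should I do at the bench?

Ask her above all to preserve truncating variants and to apply no essentiality cutoff. Cells can be temperature sensitive because they have entirely lost something that only hot cells require. The customary search for unstable essential proteins hides this cause twice, first by throwing away nulls and then by relying on fitness scores gathered at 37 °C.

Begin at the microscope, since colony counts cannot tell you what breaks. Give each line about one day at either temperature, label DNA, tubulin and actin, and record which stage goes wrong.

Meanwhile, she should subtract parental variants and retain homozygous or hemizygous calls. These should cover missense changes, in-frame indels, premature stops, frameshifts and canonical splice changes at any position in a gene.

Next, sort each line's genes by their connection to its defect. Allow related processes, because two lines with the same causal gene may look different. For a featureless arrest, lean less on annotation. Raise genes mutated independently in several lines. Leave in genes with paralogs, which may not compensate, and missense proteins whose amount, location or standard activity seems normal.

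Build the order around both explanations. Conserved substitutions in essential genes represent proteins that heat might inactivate. Truncations and damaging substitutions in any gene represent proteins that heat might make necessary. Strong matches to the defect go first, and the two sets share whatever space remains. Both deserve room, because the first explanation is well established while the second rests on little mammalian evidence.

Finally, verify that wild-type cDNA repairs growth and appearance and that mutant cDNA cannot. See whether cool-grown mutant cells contain the protein. Delete the gene from the parent, isolating clones at the low temperature, and assay them there, at 37 °C and at the high temperature. If they fail in the heat and re-expression cures them, you have demonstrated a temperature-dependent need for the gene.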